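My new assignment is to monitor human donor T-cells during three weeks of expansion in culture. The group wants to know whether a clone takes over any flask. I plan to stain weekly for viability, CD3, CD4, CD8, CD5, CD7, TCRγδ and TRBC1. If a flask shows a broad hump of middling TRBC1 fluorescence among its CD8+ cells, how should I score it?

Most people would first gate the hump and treat its shared intensity as a sign of outgrowth. That is circular, because the gate itself selects similar intensities. Staining mature human T-cells for TRBC1 alone can also produce spurious dim subsets, as it does in benign and neoplastic clinical specimens. That is reason enough to take precautions with my cultures.

I'll add anti-TRBC2 to the tube and run normal uncultured cells alongside, retitrating if their two populations separate badly. I'll define live αβ subsets using the remaining markers and collect at least 200 events in each. Then I'll divide TRBC2-positive by TRBC1-positive events. Clinical practice takes values below 0.18 or above 5.7 as restriction, so I'll start with those limits and compare each flask with its donor's starting cells.

For any run with TRBC1 only, an experienced cytometrist might support clonality if a distinct population, gated independently, forms one dim peak. A hump within the CD8+ cells doesn't meet that description. I'll log it as indeterminate and save cells for dual staining or Vβ analysis.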